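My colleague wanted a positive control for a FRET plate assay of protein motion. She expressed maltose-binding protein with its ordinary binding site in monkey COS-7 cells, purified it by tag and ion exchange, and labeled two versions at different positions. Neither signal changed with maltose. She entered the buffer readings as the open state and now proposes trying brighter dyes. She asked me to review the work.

I would keep the dyes and withdraw the open assignment. If both readings fit the closed structure, the protein probably brought a ligand from the cells. Such cargo can outlast thorough purification, even though maltose itself dissociates quickly. This explanation is tentative, particularly for COS-7, but she can test it.

She should rebuild both versions with the pocket-weakening W340A substitution and titrate up to about 10 mM maltose, since the mutant binds over a hundredfold less tightly. A saturating shift of the expected size would give her a usable control.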